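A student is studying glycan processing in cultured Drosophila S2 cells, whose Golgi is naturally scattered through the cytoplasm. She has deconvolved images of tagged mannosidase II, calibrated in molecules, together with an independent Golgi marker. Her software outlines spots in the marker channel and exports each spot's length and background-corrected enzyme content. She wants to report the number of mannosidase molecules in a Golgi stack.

**Question 1. Why might averaging the enzyme column mislead her?**

Insect Golgi stacks can occur in pairs that are outlined as one spot. With equal content per stack, a dimer fraction f makes the average too high by a factor of 1 + f. If half are dimers, the excess is 50%.

**Question 2. What should she compute instead?**

She should establish the length of one stack, l, preferably by electron microscopy, and give each spot of length L a count of n = max(1, round(L/l)). Within each cell, she then divides summed molecules by summed n. The 0.6 μm starting value for nocodazole-treated endothelial cells may not suit fly cells.

**Question 3. How can she tell whether this applies to her cultures?**

Pairing is not reported consistently across laboratories, so she must measure its frequency herself. Putative dimers should hold about double the enzyme, and a singles-only estimate should match her corrected value. If not, she should recheck the assignments and report the classes separately. Higher-resolution imaging can distinguish true pairs from large single stacks.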